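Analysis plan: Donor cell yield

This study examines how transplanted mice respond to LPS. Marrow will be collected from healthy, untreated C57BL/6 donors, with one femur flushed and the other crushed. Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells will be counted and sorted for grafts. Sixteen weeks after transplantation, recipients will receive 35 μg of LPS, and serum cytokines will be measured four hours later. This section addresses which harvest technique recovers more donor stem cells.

Use the planned CD201⁺ gate for both counting and sorting. Requiring CD201 creates false depletion when marrow is sampled soon after an inflammatory challenge, because stem cells that are still present lower the marker. These donors are untreated, and LPS enters the study months after their cells are counted. CD201 is therefore a suitable marker here, and it enriches for cells that engraft well.

1. Stain a recorded fraction of each femur's suspension and add counting beads.
2. Gate live singlets through the full marker sequence, placing the CD201 threshold with a fluorescence-minus-one control. Keep the gates identical for flushed and crushed samples.
3. Compute yield as (final gate events ÷ bead events) × beads added ÷ recorded fraction.
4. Compare log yields in a paired analysis by donor. Present the crushed-to-flushed ratio with its 95% confidence interval, together with viability.

A lower count will be read as poorer recovery of phenotypic stem cells by that technique. Graft function will be assessed separately through donor chimerism in the recipients.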